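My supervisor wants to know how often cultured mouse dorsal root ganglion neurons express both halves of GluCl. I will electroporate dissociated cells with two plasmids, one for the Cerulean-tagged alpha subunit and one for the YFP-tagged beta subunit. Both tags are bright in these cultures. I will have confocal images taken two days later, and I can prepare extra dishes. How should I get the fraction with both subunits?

GluCl in sensory neurons makes me think of the counting trouble in fixed mouse ganglia. When the Cre-dependent subunits arrive by two intrathecal short-CAG AAV9 vectors, tag immunostaining is weak. There I would compare staining with uninjected tissue and turn to RNAscope if the positives did not stand apart.

My cells, though, are transfected cultures with bright tags, so that difficulty is absent. Native fluorescence also gives me the distinction I need. Anti-GFP recognises both Cerulean and YFP, as does the eGFP RNAscope probe, so neither could tell me which subunit a neuron has.

1. I will prepare alpha-only, beta-only and mock-transfected dishes alongside the double transfection. The single-plasmid dishes will reveal bleed-through, and the mock dish will give me background.
2. I will image Cerulean and YFP sequentially, with settings that avoid saturation, and hold those settings constant across dishes.
3. I will choose fields and outline healthy neurons in transmitted light, so that brightness does not influence which cells I include.
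4. I will measure both channels within each outline, subtract background, and correct any bleed-through seen in the single-plasmid dishes.
5. I will set a threshold for each colour from the controls, then classify every neuron as Cerulean only, YFP only, both or neither.
6. I will divide the double-positive count by all neurons scored. I will also divide it by the number with at least one tag, which shows how often a transfected cell expresses the pair.
7. I will repeat this in independent culture preparations and summarise by preparation.

That measures co-expression, which is what I was asked for. I will book the confocal and count directly from the two native colours.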